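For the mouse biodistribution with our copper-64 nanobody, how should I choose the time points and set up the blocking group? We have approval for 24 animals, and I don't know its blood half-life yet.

I would use 1, 4 and 24 hours, with blocking at 1 hour. An unmodified nanobody usually clears largely from blood within an hour or two, so these times should cover uptake, good contrast and retention.

1. Use four mice as a pilot. Take small blood samples at about 5, 15, 30, 60, 120 and 240 minutes, staggered between animals within your approved limits, and adjust the schedule if clearance is slow.
2. Assign five mice to each time point and five to blocking, randomised by tumour size if relevant.
3. Give everyone the same protein mass, typically 1 to 5 µg, with about 0.5 to 1 MBq. That remains easily countable at 24 hours.
4. Block with at least a 100-fold molar excess of unlabelled nanobody, co-injected or given 15 to 30 minutes earlier. Give the matched group vehicle.
5. Collect blood, target tissue, muscle and major organs, plus the tail to check the injection. Count against dose standards and correct for decay.

Expect high kidney uptake that does not block, while rising liver activity can indicate copper release.

If the construct binds albumin or carries an Fc, use 4, 24 and 48 hours and block at 24. If unlabelled protein is scarce, an irrelevant labelled nanobody is a good alternative specificity control.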